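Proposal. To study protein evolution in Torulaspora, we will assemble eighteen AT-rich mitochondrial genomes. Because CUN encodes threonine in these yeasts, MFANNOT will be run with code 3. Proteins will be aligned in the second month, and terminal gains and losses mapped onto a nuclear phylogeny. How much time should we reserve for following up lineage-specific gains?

Review. You justify the code by one codon family, but selecting it brings a whole package of rules. Rules adopted incidentally can change where software draws a feature's limits, and those changes then pass for biology.

This package includes AUA as methionine. Chance AUA triplets upstream will differ among lineages, so I suspect that many of your N-terminal gains would be flanking DNA, and the follow-up wasted.

Under code 3, MFANNOT accepts AUA starts, which are not established in yeast mitochondria. Set coordinates with `-g 4`, and compare starts between the two codes to size the problem in this genus. Translate the joined exons separately, using code 3, or a custom version retaining isoleucine at AUA if conserved positions support that. Budget follow-up only for gains that remain with the code 4 coordinates.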